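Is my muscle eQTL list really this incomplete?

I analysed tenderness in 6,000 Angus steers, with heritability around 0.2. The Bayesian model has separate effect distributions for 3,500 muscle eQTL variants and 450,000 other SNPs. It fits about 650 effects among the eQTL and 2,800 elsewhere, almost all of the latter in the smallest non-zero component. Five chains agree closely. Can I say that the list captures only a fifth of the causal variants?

What stands out is that almost all your outside effects are in the smallest component. Such effects are the hardest to place, particularly at low heritability, and your background has over a hundred SNPs for every eQTL. With cattle's long-range linkage disequilibrium, plenty can stand in for a causal eQTL. BayesRC can therefore give your pattern with a flawless list, and all five chains would agree on it.

However, leakage is sometimes only a few hundred effects, so your 2,800 could also be largely real.

To tell, build artificial tenderness records from your 6,000 steers' genotypes at heritability 0.2, leaving class membership unchanged. Use only eQTL as causes at first, then shift a quarter, half and four fifths of the causes elsewhere. Analyse replicates exactly as before and compare the class-by-component counts with yours.

Publish the full range of compatible scenarios. If it includes the eQTL-only case, your counts cannot show that anything is missing, or that nothing is. Discount the outside effects only if the simulations actually leak substantially.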